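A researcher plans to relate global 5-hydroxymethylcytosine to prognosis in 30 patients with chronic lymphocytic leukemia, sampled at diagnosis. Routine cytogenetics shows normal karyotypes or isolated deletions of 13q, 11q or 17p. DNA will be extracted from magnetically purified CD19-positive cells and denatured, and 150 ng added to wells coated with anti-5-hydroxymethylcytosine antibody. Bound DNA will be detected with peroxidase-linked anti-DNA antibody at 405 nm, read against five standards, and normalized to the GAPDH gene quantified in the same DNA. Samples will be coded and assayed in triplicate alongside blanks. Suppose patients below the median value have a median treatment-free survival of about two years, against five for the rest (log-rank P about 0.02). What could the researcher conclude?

Let's follow the sample through. The CD19 beads could trigger some signalling, but a brief selection is unlikely to rewrite global DNA modification, and every patient gets the same treatment. The beads also collect normal B cells, but these are usually a small minority in this disease.

Next we extract and denature the DNA. Denaturation exposes the modified base as intended, but handling also breaks strands. Because we capture through 5-hydroxymethylcytosine and detect the attached DNA, longer fragments can give more signal per captured site. To create the survival difference, though, fragmentation would have to track prognosis. With coded samples prepared the same way, we would expect it mainly to add scatter.

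Then we divide by GAPDH, which assumes a constant copy number. The gene lies on chromosome 12, and trisomy 12 is common in this leukaemia. Three copies in every cell would lower the normalized value by about a third, potentially placing a distinct clinical subgroup below the median. Here, however, cytogenetics shows only normal karyotypes or deletions of 13q, 11q or 17p, none of which changes GAPDH dosage. A missed subclone comprising 10% of cells would shift a value by only about 5%. Larger missed clones are possible, but are unlikely to be frequent enough to drive the split, so the denominator is reasonable for these patients.

We can therefore conclude that, in this cohort, lower global 5-hydroxymethylcytosine in CD19-positive cells at diagnosis is associated with shorter treatment-free survival, about two years against five. That makes it a candidate prognostic marker. With fifteen patients per group, the size of the difference is imprecise, and we have not shown that the loss causes progression or adds information beyond stage, IGHV status and the 11q or 17p deletions.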